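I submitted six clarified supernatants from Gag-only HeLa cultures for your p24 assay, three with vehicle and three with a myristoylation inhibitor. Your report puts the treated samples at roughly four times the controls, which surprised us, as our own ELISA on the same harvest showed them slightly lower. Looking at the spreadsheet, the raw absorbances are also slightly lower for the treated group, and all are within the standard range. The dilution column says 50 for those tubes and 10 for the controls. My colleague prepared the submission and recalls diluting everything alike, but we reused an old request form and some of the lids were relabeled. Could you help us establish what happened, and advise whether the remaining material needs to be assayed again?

Most likely, the dilution entry is wrong. Using 50 instead of 10 inflates results fivefold, so correcting it puts treated samples at about 0.8 times controls, matching the absorbances and your ELISA.

Please send your colleague's dilution notes and the original request form, to check whether 50 was carried over, and ask for these to be compared with our bench worksheet, including any dilution made here. Match the tubes to your sample list too, although swapped lids alone wouldn't explain the discrepancy.

If the records confirm equal dilutions and sample identities, a corrected report is enough. Otherwise, submit fresh, labeled aliquots of all six, preferably undiluted, to run together in duplicate at 1:10 and 1:50. Keep the remainder at −80 °C meanwhile.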